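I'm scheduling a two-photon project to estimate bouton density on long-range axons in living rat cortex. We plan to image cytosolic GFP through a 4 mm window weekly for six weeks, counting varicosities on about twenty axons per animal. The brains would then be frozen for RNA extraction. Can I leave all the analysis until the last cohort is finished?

**Best answer:** One decision can't wait, because your evidence consists entirely of bright spots whose contents are untested. Several processes can usually make a spot, and separating them takes another kind of measurement. People mapping radioactive grains with gas detectors get extra hotspots from dust and air pockets, probably through discharge. They need the signal's time course and a look at the section itself to sort them out.

Your extra spots would be swellings without synapses, which inflate bouton density. Synapses on smooth stretches would pull the estimate the other way, by an amount that needn't match. Once the brains are homogenised, you can measure neither error on those axons.

Varicosity counts can err in both directions, and no universal factor corrects them. Even in fixed mouse tissue the results are mixed between labs, so live rat imaging needs its own check. Reserve some first-cohort animals, image their blood vessels at the final session, and fix them immediately for volume electron microscopy. Relocate the axons, then establish p, the proportion of varicosities bearing synapses, and s, the proportion of presynaptic sites you detected. The remaining counting can wait, provided that you use the same criteria and scale densities by p/s, with its uncertainty.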